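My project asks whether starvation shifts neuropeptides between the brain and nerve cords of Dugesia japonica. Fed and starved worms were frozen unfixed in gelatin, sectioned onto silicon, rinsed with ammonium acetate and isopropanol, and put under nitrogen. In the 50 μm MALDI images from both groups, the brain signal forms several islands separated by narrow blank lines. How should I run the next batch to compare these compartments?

Such islands can arise when evaporating rinse pulls fragile tissue apart, so inspect the sections for cracks before calling them compartments. Desiccators can do the same damage. Next time, transfer sections wet from isopropanol into a critical point dryer, keeping them covered. Flush out the alcohol with liquid CO₂, stay above 31 °C and 1200 psi for 4 min, then depressurize slowly with the heat on. This avoids a receding meniscus and minimizes cracking while retaining localized neuropeptides. Support is only qualitative, so verify it with photographs taken before rinsing and after drying.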